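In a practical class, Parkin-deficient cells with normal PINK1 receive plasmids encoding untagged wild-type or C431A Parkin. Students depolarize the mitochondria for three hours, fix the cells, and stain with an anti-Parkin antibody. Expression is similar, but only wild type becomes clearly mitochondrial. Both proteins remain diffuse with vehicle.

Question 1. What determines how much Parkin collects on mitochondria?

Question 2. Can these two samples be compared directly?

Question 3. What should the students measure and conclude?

Answer 1. Accumulation depends on phospho-ubiquitin sites, which active Parkin helps multiply, and on how many molecules each site holds. Self-associating tags such as GST or Ash can therefore bring even inactive Parkin to mitochondria.

Answer 2. Yes. These proteins are untagged, so there is no fusion partner to cluster them and bypass the feedback.

Answer 3. They should count the percentage of expressing cells with mitochondrial Parkin in each condition. A reproducible deficit for C431A supports the ordinary conclusion that efficient recruitment requires catalysis.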